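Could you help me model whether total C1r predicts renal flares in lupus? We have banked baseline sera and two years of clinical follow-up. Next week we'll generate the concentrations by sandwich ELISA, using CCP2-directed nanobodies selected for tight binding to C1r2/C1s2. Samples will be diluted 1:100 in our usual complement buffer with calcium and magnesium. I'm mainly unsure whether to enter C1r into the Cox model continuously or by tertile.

Enter it continuously, but change the buffer first, or your predictor may reflect epitope exposure more than abundance. Calcium keeps C1r inside assembled C1, which probably shields CCP2 even from nanobodies that grip the tetramer. Dilution alone is no dependable remedy.

1. Disassemble C1 by preparing sera and standards in PBS, 0.05% Tween-20, 0.5% BSA and 5 mM EDTA, omitting both metals.
2. Because complete recovery is unproven, verify that EDTA boosts serum but not purified C1r, and that serial dilutions yield matching concentrations.
3. Then measure the cohort and fit your model.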